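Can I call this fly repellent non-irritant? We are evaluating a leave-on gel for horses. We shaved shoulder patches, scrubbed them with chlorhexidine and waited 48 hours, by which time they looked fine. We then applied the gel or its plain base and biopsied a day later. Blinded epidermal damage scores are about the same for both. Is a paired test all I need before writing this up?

Best answer: Your patches were shaved and scrubbed three days before sampling. In horses, that preparation can leave microscopic ulcers and dermatitis under a normal-looking surface. Your scores might match because both patches were already injured, and a paired test cannot reveal that.

Look at the base-only slides for focal ulcers with macrophages beneath them and mostly lymphocytic infiltrates around vessels. If those are present, only damage above that background can be assigned to the repellent, and a tie does not justify "non-irritant".

Next, run a pilot with four sites per horse: untouched, prepared only, prepared plus base, and prepared plus gel. Score the epidermis and both dermal layers separately and blind. Comparable ulcers at all three prepared sites, with intact untouched skin, implicate the preparation.

For the repeat, consider clipping gently and saving the razor for the moment before biopsy, leaving inflammation little time to develop. Check this in the pilot too, since it is unproven. The limited evidence comes from injection work and does not separate razor from scrub.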